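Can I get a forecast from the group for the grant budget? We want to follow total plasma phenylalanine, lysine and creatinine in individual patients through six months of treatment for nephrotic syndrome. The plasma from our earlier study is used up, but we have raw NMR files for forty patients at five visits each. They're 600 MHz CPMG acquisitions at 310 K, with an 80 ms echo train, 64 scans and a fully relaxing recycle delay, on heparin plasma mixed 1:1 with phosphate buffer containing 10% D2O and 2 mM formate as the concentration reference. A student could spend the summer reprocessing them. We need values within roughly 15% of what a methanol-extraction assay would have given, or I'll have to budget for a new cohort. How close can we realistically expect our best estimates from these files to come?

A CPMG peak reports the magnetisation that survives the echo train. Metabolites that bind transiently to albumin relax faster, so increased binding looks like decreased concentration, whereas methanol extraction releases the bound material. Albumin may double as nephrotic syndrome remits, so plain integration risks both underestimates and false trends within patients. A fixed correction factor would not solve that.

Saturation is excluded by the recycle delay. Endogenous formate, typically tens of micromolar, is small beside the added reference. Noise at 64 scans will matter for phenylalanine, but should still allow fitting.

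The deciding issue is whether the files record how much signal was lost. For weak binding in fast exchange, which is the expected regime for these metabolites, free and bound molecules share one resonance with an averaged relaxation rate. The relaxation that shrinks its area also broadens it. Each extra hertz of width corresponds to about 3.14 per second of relaxation, leaving 78% of the signal after 80 ms. Fitting widths against formate, which shares the shimming and binds comparatively little, therefore allows each area to be extrapolated back towards its total, sample by sample, without knowing albumin. An assumed width uncertainty of 0.3 Hz contributes about 8% error.

That correction has limits. A slowly exchanging bound pool would stay hidden, while exchange broadening refocused by the pulses would cause overcorrection. Creatinine's singlets should fit best, phenylalanine's aromatic multiplets are weak but fairly isolated, and lysine's crowded multiplets are hardest, particularly in lipaemic plasma.

The forecast is that linewidth-corrected estimates will typically come within about 10 to 15% for creatinine and phenylalanine, with lysine borderline at 15 to 20%. Confidence is moderate, since these figures are inferred. Budget for the student rather than a new cohort, and check the correction early against methanol extraction on about a dozen fresh plasmas spanning nephrotic to normal albumin.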